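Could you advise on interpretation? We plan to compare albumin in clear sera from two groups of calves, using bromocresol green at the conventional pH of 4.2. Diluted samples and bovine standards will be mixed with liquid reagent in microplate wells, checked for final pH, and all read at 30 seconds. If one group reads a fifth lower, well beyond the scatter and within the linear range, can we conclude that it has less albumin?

Slow colour development from globulins is the usual concern, but your early reading keeps that small.

An inherited pH can also be a poor choice when an assay changes format. Dried on filter paper, this dye responds two to three times better near pH 5 than near pH 4. The reason is uncertain, although a rewetted spot may not share its stock's pH.

Your reagent is never dried onto anything, however. It reacts in liquid, at a measured pH, under the conditions for which the recipe was developed. Keep pH 4.2 and the normal buffer strength, read concentrations from your standards, and report such a result as lower albumin in that group.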